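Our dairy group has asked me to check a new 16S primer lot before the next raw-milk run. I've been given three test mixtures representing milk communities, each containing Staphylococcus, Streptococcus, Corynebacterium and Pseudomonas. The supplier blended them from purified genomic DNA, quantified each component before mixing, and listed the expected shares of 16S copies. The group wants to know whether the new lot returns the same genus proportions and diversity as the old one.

A 16S profile reflects only the cells that give up their DNA. With raw-milk pellets, beating alone can shortchange Staphylococcus and Streptococcus and depress Shannon diversity without hurting yield. For those I would use lysozyme plus mutanolysin, then proteinase K, for 30 minutes each before beating, and pick the beating intensity against a whole-cell mock. I would also confirm the benefit on split milk, since labs disagree about it.

These tubes, though, hold DNA that was purified before it was measured and blended. There are no walls to open, and any earlier extraction losses have no bearing on the listed proportions. I can go directly to PCR.

I'll amplify each mixture in triplicate with both primer lots, keeping template input and our usual low cycle number identical, and include no-template controls. After sequencing them together, I'll compare genus shares and diversity between lots and against the supplier's figures. If the lots agree within replicate variation and meet our normal tolerances, I'll release the new one.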